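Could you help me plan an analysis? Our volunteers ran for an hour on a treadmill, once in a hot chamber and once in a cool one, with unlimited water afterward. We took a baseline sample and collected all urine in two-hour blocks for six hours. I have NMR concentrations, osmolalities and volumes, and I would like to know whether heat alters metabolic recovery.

Some numbers in a urine profile do not fall when the urine is diluted. Dividing those by osmolality manufactures a rise wherever urine is most watery, so different hydration between chambers could pass for a heat effect. Spend most of your effort on two checks before dividing.

First, open the lowest-osmolality spectra and verify that the fitted peaks are real. Tabulate results under the quantification limit by chamber and block, and abandon comparisons where a compound is mostly unmeasurable. Keep scattered low values with flags, and model nondetects as censored, never as a fixed number.

Second, plot each raw concentration against osmolality on log scales, looking for a slope of roughly one. Look inside each chamber and block as well, because real responses can flatten the overall trend. This takes judgment, as no cutoff is validated. Report compounds that barely vary separately and undivided.

For those that pass, model log(concentration/osmolality). Finally, use your complete collections to calculate concentration times volume, and compare chambers block by block to see whether excreted amounts differ too.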